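**Casamino acids can undermine a "no siderophore" control**

In serum-free RPMI with 1% casamino acids, *Staphylococcus lugdunensis*, which makes no siderophore, grows well without any added ligand, while its mutant lacking the Sst catechol transporter often fails to grow. Siderophore-null *S. aureus* also depends on Sst for good growth in this medium. If you treat it as a ligand-free baseline, you risk missing a test compound's benefit, crediting the compound with a difference that was already there, or dismissing the mutant as generally unfit.

The *S. lugdunensis* mutant fails because it cannot get iron that the parent imports through Sst. Restoring the *sst-1* transporter genes or adding FeCl₃ restores growth. The likely carrier is a catechol-like impurity in the casamino acids, possibly related to methyl-DOPA, although it could instead come from RPMI or the cells' own metabolism.

Casamino acids remain fine for routine or iron-replete cultures, and for assays in which the parent already cannot grow without added ligand. Losing Sst causes no growth defect in siderophore-producing *S. aureus*, or in *S. lugdunensis* at pH 5.8, where ferrous iron uptake compensates.

With BD casamino acids, expect the background in siderophore-null strains of these two species at ordinary RPMI pH, and suppress it by withholding iron. One way for *S. lugdunensis* is to add 0.05% heat-inactivated horse serum. Neither strain then grows unaided, and 50 µM norepinephrine rescues only the parent. For siderophore-null *S. aureus*, one recipe uses 0.2% serum and 200 µM norepinephrine.

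The effect is not established across lots, suppliers, media or genera, so check when you change them. Grow replicate cultures of washed parent and mutant without test ligand, with and without casamino acids, each with and without 20 µM FeCl₃. If both strains grow only with added iron, keep your medium. If both grow well without it, restrict iron further. If the parent outgrows the mutant even with iron, look for another defect. If iron closes the gap, confirm by complementation and try serum restriction. Where the gap depends on casamino acids, you can also try omitting them and rechecking.

Score each strain as OD with the compound minus OD without it, and keep to one lot of casamino acids. Before screening, titrate the serum for your organism and lot until neither strain grows without ligand, both grow with excess iron, and a known catechol rescues only the parent.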